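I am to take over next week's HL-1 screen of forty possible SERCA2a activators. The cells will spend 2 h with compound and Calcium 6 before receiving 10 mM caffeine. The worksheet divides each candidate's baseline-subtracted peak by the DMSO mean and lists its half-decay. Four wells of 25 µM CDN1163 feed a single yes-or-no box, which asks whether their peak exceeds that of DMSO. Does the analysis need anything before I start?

The control deserves a moment's thought. After 2 h on HL-1 cells, CDN1163 gives a taller caffeine response and a longer one, with half-decay climbing from a few seconds toward a minute across its dose range. That would matter if I were calling its response 100% and describing candidates as fractions of it, because I would be treating a compound that changes two things as a standard for just one.

So where do those four wells go in this worksheet? They go into the yes-or-no box and nowhere else. Every candidate's denominator comes from DMSO, and every candidate's half-decay comes from its own trace. I could double the length of the CDN1163 tail without moving a single score, whatever produces that tail.

All I need from the control is a higher peak, and it gives one under these conditions. I have no reason to retitrate it or hunt for a replacement. I'll keep the four wells at 25 µM and run the forty compounds with the worksheet as it stands.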